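A method that sorts along one axis cannot tell apart things that stop at the same point.

In plasmid analysis, large DNA circles remain in the well of a pulsed-field gel until an enzyme opens them. An opened circle may then join the band of an equally long linear plasmid, and the pair is recorded as one.

In DNA folding, a guanine-rich strand can have loops that slow it to the pace of multistranded assemblies. Reading that whole zone as assemblies overlooks the single strands within it. Both errors come from giving a shared position a single name.

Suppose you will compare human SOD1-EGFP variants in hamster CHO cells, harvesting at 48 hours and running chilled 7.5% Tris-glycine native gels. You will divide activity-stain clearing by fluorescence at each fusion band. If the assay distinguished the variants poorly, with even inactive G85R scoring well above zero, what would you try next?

The score assigns a whole zone's signal to one molecule, so any companion that also stains will raise it.

| Case | Assumed contents | Possible companion |
|---|---|---|
| Plasmids | Linear DNA | Opened circle |
| Folded DNA | Several-stranded form | Slow single strand |
| Activity gel | SOD1 fusion | Hamster SOD1 |

Host activity would lift weak variants most and conceal their defects. Merely identifying the companion is insufficient here, because its activity must be excluded from the measurement.

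With mouse NSC-34 cells, this gel resolves SOD1-EGFP too poorly from endogenous SOD1 for densitometry, and SOD1-tdTomato solves the problem. Hamster SOD1 may migrate differently, so run untransfected CHO lysate first. If it clears at the fusion positions, try tdTomato, retaining EGFP for imaging and denaturing blots. Adjust gel percentage or run length as needed, and quantify only when untransfected and G85R lanes lack clearing at the new positions.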